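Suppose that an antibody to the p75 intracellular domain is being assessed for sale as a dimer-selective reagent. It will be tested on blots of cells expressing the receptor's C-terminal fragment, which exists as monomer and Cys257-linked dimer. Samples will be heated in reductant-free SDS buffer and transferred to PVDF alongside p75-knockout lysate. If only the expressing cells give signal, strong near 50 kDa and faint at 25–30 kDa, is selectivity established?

Cross-reaction with an unrelated protein is the usual concern, but a blank knockout lane would answer it.

Less obvious is the assumption that a partly dismantled sample delivers both forms to their expected positions. Material that stays clumped migrates elsewhere, and no detector can report a band that never arrived.

Unreduced p75 fragment can smear and yield little monomer, probably owing to aggregation. An antibody that binds both forms equally could therefore be marketed as preferring dimer.

A fair test uses sample buffer with 1% β-mercaptoethanol, a fifth of the customary 5%, which clears the smear yet preserves the transmembrane dimer. Evidence for that exact dose is limited, so first probe one lysate at 0%, 1% and 5%, in separated lanes, with an established intracellular-domain antibody. Once both bands are clear, test the candidate on a duplicate blot, and claim a preference only if it under-detects monomer that the reference antibody shows.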